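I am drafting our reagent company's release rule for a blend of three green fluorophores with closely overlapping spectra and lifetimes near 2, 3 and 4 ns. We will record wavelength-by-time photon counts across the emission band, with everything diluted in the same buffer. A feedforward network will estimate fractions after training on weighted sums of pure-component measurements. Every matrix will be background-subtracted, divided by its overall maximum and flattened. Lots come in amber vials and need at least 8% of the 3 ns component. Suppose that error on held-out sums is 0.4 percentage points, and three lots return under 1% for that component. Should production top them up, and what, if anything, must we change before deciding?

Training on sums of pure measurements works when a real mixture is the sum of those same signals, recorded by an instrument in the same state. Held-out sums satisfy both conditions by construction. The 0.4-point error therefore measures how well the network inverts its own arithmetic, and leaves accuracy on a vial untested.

None of this establishes which mismatch the network would be most sensitive to. A common buffer limits solvent effects, but does not guarantee that a blend reproduces the summed spectra exactly. The preprocessing retains those spectra, and each channel's height affects every time bin in it. Training can therefore reward tiny spectral distinctions, no larger than the discrepancies of a real sample, even though the dyes differ more dependably in lifetime.

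That argues for withholding channel heights from the network, but cannot predict the size of the benefit. The rest is empirical and rests on few mixtures: networks given the whole matrix can report almost none of a component present above 8%, while versions restricted to decay shape tend to come much closer. Why real spectra deviate is uncertain. Comparing the two treatments on a weighed mixture would expose the effect.

Production should not top up, because these readings risk being artifacts. Retrain on sums whose wavelength channels are each scaled to equal peak height, excluding dim, noisy channels, and reprocess the lots the same way. Check accuracy on real blends around 8% before applying the limit.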